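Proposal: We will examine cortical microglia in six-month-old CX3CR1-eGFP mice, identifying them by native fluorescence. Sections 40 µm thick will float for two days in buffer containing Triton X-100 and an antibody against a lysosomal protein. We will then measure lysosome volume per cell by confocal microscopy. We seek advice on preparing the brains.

Review: Whenever a marker faces rough handling, I ask whether protection is really necessary, since a surviving fraction often suffices. Even ubiquitin's fragile bond to cysteine can remain detectable after boiling when material is plentiful. Indeed, for laser capture, sucrose-treated brain keeps visible eGFP through ethanol and xylene, so fixing wastes RNA needlessly.

That requires the marker to stay in the tissue, however. Your sections will spend two days in aqueous detergent, which opens membranes and washes out unanchored soluble proteins. These are the conditions that conventional fixation is meant for.

Perfuse with buffered saline followed by 4% paraformaldehyde, post-fix and cryoprotect as usual, then section and stain as proposed.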